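Dear student,

It is easy to dismiss a real result as an artifact when a protein is blocked both by an attached copy of its own binding motif and by a mutated control copy. The supposedly dead copy probably still binds, because its tether keeps it so close. A scrambled copy makes a better blank.

Fly geneticists can be similarly fooled into seeking a second receptor when neurons are pruned almost normally in a classic Draper "null". That mutant still makes some receptor, and a true null disrupts pruning. Each mistake comes from a negative control that retains function.

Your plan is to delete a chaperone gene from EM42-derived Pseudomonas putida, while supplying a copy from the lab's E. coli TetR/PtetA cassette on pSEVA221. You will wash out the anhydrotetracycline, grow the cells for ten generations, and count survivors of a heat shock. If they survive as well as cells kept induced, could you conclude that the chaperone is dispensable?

Your comparison treats a gene told to stop as a gene removed. If it carries on, both groups enjoy its benefit, and it looks irrelevant. The washed cells stand where the mutated motif and the old fly allele stood, so their survival could be the chaperone's own doing.

More generations of dilution may not help. For reasons unknown, this cassette can run almost fully on in this strain without inducer, though it behaves in E. coli. Results elsewhere are mixed, and some cassettes of the same name do respond.

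Test yours with GFP in the identical backbone, comparing zero and 0.5 µM inducer by cytometry over two hours in both hosts. Subtract empty-vector fluorescence. If the cells are bright and induction is about onefold, replace the regulator, or use the deletion strain with empty vector, if viable, before calling the chaperone dispensable.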